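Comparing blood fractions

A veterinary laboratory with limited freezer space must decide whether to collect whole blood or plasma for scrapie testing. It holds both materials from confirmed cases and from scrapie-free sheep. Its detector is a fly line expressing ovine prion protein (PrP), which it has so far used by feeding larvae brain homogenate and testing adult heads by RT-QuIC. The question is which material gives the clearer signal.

A readout established with one tissue must be checked afresh for another. Although infected brain produces both seeding and illness in PrP flies, infected blood can accelerate climbing loss and death while heads remain RT-QuIC negative. Ranking by seeding could therefore make both materials appear useless.

Compare their effects on the living flies instead. Feed each material to PrP larvae and same-driver non-PrP larvae, pairing it with uninfected material of the same fraction, anticoagulant and storage history. Include buffer controls. As the adults age, tap them down and count those in fixed top and bottom zones after a set time. For N flies, performance is (N + top − bottom)/(2N). Fit a slope against age for every vial.

A material's signal is the difference between its infected and uninfected slopes, provided that difference is significant and confined to PrP flies. Earlier death, assessed by log-rank test, supports it. Evidence in sheep is limited and concerns plasma, so verify the choice on separate, blinded donors.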